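At an Alu-embedded triplet repeat, calls from 40× short reads can disagree with long-read amplicons in about two-thirds of carriers of longer normal alleles, even though those alleles fit within a read. Both ExpansionHunter and HipSTR are affected. HipSTR often reports only the short allele, so carriers resemble homozygotes and haplotype comparisons are biased.

At any repeat, fewer reads span longer alleles, which is a likely cause here. Some disagreement could instead reflect different repeat boundaries, PCR stutter or nanopore basecalling, although these would not explain the missed alleles.

For precise work at an affected repeat, use long-read amplicon sequencing on everyone being compared. This costs DNA, money and time, but recovers alleles that HipSTR misses. The following procedure is workable.

1. Assign SNP haplotypes from existing short reads.
2. Amplify the repeat by long-range PCR, and check product sizes on a gel.
3. Sequence purified amplicons by nanopore, using one basecalling model throughout. About 3,000 reads through the repeat per person support a consensus for both alleles, although the minimum isn't established.
4. Call lengths with TRGT and inspect individual reads, especially when calls conflict with the gel or haplotype.
5. Check a subset by independent sizing, such as capillary fragment analysis, before calling counts exact or using them as a benchmark.

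Depth does not make nanopore counts exact, because it cannot remove systematic bias. At a hexamer repeat sequenced with older chemistry, switching basecalling mode can shift counts by about two units, with super-accuracy calls running above fragment analysis and fast calls agreeing better. Such offsets aren't established for this triplet repeat or newer chemistry.

The short-read disagreement rate applies to the FXN GAA repeat and shouldn't be assumed for other motifs or repeats with unique flanks. HipSTR is also unreliable at some other repeats, whereas ExpansionHunter can agree well with PCR elsewhere for alleles shorter than a read.

At a similar repeat, check first if a few units could change your conclusion. Size 12–24 samples by calibrated capillary analysis, including expected long-allele carriers and apparent homozygotes. Compare sequencing calls using identical repeat boundaries, scoring missed alleles and signed error. Correct any constant offset and confirm it in new samples.

Short reads remain appropriate for well-mapped SNPs, and for screening for large expansions with a validated caller and follow-up sizing. Existing long-read genomes that adequately span both alleles suffice for broad size classes.

For precise work at FXN, default to amplicons. Elsewhere, keep short reads where they meet the precision you need, and switch everyone to amplicons if they miss alleles or err unpredictably.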